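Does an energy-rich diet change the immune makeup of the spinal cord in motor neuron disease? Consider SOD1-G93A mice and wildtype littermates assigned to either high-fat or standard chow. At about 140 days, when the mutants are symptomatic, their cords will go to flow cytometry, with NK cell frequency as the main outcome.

Any CD3-negative leukocyte with enough NK1.1 signal enters the CD45+CD3−NK1.1+ gate. Thus G = L + M, where G is gated events, L lymphoid events and M myeloid events.

Symptomatic SOD1-G93A cord has a higher frequency of NK1.1-stained microglia and other myeloid cells than wildtype, though not necessarily with every panel. Because labs' results conflict, measure M yourself: backgate each sample and total the CD45-intermediate CX3CR1+ and CD45-high F4/80+ events. CD11b alone cannot define M, as mature NK cells share it.

Then L = G − M. Compare diets using the part of L confirmed by NKp46 or CD49b.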